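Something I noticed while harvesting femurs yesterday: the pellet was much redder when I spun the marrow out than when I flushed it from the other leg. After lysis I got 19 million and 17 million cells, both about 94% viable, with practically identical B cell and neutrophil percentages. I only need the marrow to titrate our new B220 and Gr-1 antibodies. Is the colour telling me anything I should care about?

No, the colour is nothing to worry about. A redder pellet just means more red cells, or more tightly packed ones. Spinning brings the marrow and its blood down in a tiny volume, whereas flushing disperses it in buffer. Your counts are within normal variation between legs, and the matching viability and percentages show that both preparations are good.

Pool them if they have been kept cold, and recheck viability, since neutrophils deteriorate overnight faster than B cells. Stain one million cells in 100 µl, or whatever your experiments will use, with Fc block and a viability dye. Run six to eight twofold dilutions of each antibody, starting at about twice the recommended amount, for 20 to 30 minutes at 4°C, and include a control without antibody.

Choose the lowest concentration that gives a near-maximal stain index. Gr-1 is very bright and often needs much less than suggested, so extend that series if necessary. Expect both antibodies to show intermediate and bright populations in marrow, and make sure the intermediate ones still separate from the negatives.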